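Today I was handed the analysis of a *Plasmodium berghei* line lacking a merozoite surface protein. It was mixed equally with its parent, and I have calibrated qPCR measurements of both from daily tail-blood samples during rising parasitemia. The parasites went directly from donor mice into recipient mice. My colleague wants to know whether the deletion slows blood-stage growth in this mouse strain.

An invasion mutant makes me think about what the parasites were fed. In cultured *P. falciparum*, the cost of losing a ligand can be faint with AlbuMAX and severe with human serum, which is a reason to adapt the lines to both and compete them in parallel. That concern arises when a chosen supplement supplies the growth environment. These parasites multiplied entirely in mice, and the question concerns those same mice. No supplement could have concealed anything, so the ordinary analysis is right.

For each animal, I will take the mutant fraction p, omit readings outside the assay's quantifiable range, and regress ln[p/(1−p)] on days since inoculation. The negative slope is the cost per day, roughly one asexual cycle in this species. Leaving the intercept free allows for an imperfect starting mixture. I will inspect the plots for curvature, then report the mean cost and its confidence interval, treating each mouse as one replicate. The conclusion will apply to blood-stage growth in this host strain.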